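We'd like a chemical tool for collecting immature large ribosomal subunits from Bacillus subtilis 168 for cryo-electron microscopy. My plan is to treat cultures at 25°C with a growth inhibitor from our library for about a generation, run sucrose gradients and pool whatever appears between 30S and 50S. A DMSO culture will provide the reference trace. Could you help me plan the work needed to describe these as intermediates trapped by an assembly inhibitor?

Before making grids, find out whether an unrelated antibiotic fills the same fractions. In E. coli in LB at 15°C, vancomycin produces a particle near 40S after roughly one untreated doubling, despite targeting the wall. It might be a lysis product or a precursor that accumulates indirectly. Whether Bacillus does this is not established, and a DMSO reference can't tell you.

1. Determine your strain's doubling time and each drug's minimum inhibitory concentration (MIC) at 25°C.

2. Grow parallel cultures with DMSO, your inhibitor, vancomycin and chloramphenicol. Keep MIC multiples and harvest times the same. This is the most important addition to your plan.

3. In these analytical cultures, supply [14C]-uridine along with the drug. Profile radioactivity and A260 early and at about one doubling. If vancomycin gives your peak too, its location says nothing specific about your compound at that harvest. See first whether earlier samples differ.

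4. Measure the unprocessed share of 23S rRNA by primer extension, comparing equivalent DMSO fractions. Quantify proteins by mass spectrometry, looking for a shortage of late binders. In E. coli, the assembly factor DeaD is also expected with such a precursor, but check which factors accompany yours.

5. Label during treatment, wash away the drug and chase with a 1000-fold excess of unlabeled uridine. Chase the DMSO culture too. Three hours of labeling suits E. coli at 15°C, so check the timing in your cultures. Productive intermediates should be replaced by 50S and 70S particles. A peak that remains leaves the question open, because dead-end intermediates remain as well.

6. Verify that the compound spares bulk translation, cell-free translation and ribosomal protein synthesis.

Keep the vancomycin culture even if the later steps look convincing. That drug also spares cell-free translation, and nobody has established that composition or a chase tells its particle from a precursor. Describe your pool as candidate particles for now, and commit microscope time once these lines of evidence agree.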